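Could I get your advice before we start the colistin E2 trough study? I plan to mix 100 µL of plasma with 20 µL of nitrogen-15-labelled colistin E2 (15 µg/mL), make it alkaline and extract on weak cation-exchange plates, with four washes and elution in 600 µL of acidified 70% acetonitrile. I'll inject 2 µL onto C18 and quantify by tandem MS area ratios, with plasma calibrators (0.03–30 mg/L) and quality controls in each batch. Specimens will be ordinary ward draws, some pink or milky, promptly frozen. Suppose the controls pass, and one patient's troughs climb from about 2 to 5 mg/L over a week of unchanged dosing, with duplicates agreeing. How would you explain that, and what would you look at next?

Your assay measures colistin E2 against a nitrogen-15 version that extracts with it, co-elutes and enters the source at the same moment. Could the pink or milky specimens ionise differently? They could, but any suppression or enhancement acts on both forms and cancels in the ratio. You're also injecting only 2 µL of a washed 600 µL extract, and the internal standard is equivalent to 3 mg/L in plasma, right between your two results and far above the bottom of the curve. Matrix effects won't produce a 2.5-fold rise.

So I'd read this as real accumulation, most likely from falling kidney function. Assuming the patient receives the usual methanesulphonate prodrug, much of it is normally cleared renally. When that slows, more remains to convert into active colistin. Colistin is itself nephrotoxic, so the rise could be both a consequence and a cause of kidney injury. Approach to steady state might contribute if the first trough was early, but that usually takes only about two or three days.

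I'd look next at the week's creatinine and urine output, then at other nephrotoxic drugs, any change in renal replacement therapy, and the recorded dose and draw times. Tell the treating team now, because 5 mg/L is well above the usual average target of about 2 mg/L and warrants a prompt dose review.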